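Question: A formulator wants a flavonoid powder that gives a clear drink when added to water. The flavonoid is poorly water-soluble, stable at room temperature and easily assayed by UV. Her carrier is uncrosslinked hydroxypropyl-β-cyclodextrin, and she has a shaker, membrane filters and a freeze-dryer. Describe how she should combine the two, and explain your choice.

Model answer: A barely soluble guest and a cyclodextrin host recall nanosponge loading. There the host is an insoluble network, which probably can be entered only by drug that has already dissolved, and loaded particles may be lost as sediment. Soaking in concentrated ethanol solution and filtering can then give about tenfold more loading than the aqueous route.

Those difficulties depend on the carrier being a solid. This cyclodextrin has no crosslinks and dissolves freely. It binds the flavonoid in solution, drawing more from the crystals as it does so, and the complex stays in the liquid.

Ordinary aqueous complexation is therefore appropriate. She should dissolve the cyclodextrin in water, add excess flavonoid, and shake until the dissolved concentration stops rising. She should then filter out the remaining crystals, freeze-dry the clear filtrate, and assay the powder.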